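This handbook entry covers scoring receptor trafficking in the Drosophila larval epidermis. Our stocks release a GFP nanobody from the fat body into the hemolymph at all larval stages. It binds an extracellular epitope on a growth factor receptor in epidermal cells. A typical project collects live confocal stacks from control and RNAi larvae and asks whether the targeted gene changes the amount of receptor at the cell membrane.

Do not read green intensity as surface abundance until you know its source. Bound nanobody accumulates inside cells and can remain fluorescent despite acid and proteases. Where this pool dominates, expect an uptake block to dim the cell. Step 2 matters most.

1. Put a red tag on the receptor's cytoplasmic tail. Red-only puncta suggest biosynthetic carriers, while dual color marks present or past surface residence. Confirm that green disappears without the epitope, to exclude nonspecific uptake.
2. Identify the dominant pool in controls by summing punctate and diffuse green separately. Bleach both pools of directly tagged receptor, because membrane receptor recovers by diffusion while isolated vesicles recover poorly. Surface clusters can be immobile too, so check AP-2 and Rab7 overlap. A mostly surface signal may brighten when uptake stops.
3. Score total green and puncta density separately for every genotype. When both drop, suspect reduced uptake before surface loss, since fewer labeled endosomes would explain both.
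4. Block uptake acutely with temperature-sensitive shibire, the fly dynamin, and heat controls identically. Count puncta by region, because responses may differ. Their loss supports an endocytic origin, but persistence does not rule one out, as some uptake can continue without dynamin. If they remain, verify the block, then test their origin using both colors, endosome markers and AP-2 depletion.
5. Inspect the red channel for low expression or retention inside the cell, and confirm that the fat body still secretes nanobody. Each of these faults can also reduce green.
6. Judge receptor distribution with a direct tag at the endogenous locus, because overexpression can itself misplace receptors.

Support for the dimming prediction comes from one receptor in one worm neuron type, and internal dominance there is inferred. Measure the effect in your own larvae before using it to classify genes.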